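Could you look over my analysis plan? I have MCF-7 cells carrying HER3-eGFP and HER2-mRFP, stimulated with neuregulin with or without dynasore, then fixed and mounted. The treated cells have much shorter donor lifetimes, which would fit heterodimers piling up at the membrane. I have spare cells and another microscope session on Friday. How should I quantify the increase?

Short lifetimes arise from FRET, but also when fast-decaying light mixes with the donor's. Dynasore supplies such light across green and red, and can permeate the mountant even after fixing, permeabilising, borohydride and washes. That can make 2 ns look like roughly 0.7. Its contribution differs between cells, so normalising to treated donors won't rescue you.

First, process empty, untransfected and donor-only samples with and without dynasore. If treated blanks glow in the raw images, repeat using dominant-negative dynamin. Also measure donor-excited acceptor anisotropy: dimerisation should lower it, whereas immobilised drug raises it.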